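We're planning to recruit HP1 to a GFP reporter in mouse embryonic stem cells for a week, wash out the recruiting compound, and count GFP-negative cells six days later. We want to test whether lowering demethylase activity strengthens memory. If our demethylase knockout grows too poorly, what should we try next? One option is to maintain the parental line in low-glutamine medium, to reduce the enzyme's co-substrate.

Best answer: That swaps a specific deletion for a broad metabolic change, present from before silencing begins. Such substitutes can affect the making of a state as well as its survival. If your restricted cells reach washout less repressed, their early brightness could be mistaken for weaker memory, while slower division could create the opposite illusion.

I only suspect this in stem cells, but it happens in fission yeast. Low glucose or git3Δ lowers the anti-silencing factor Epe1 and increases boundary spreading. Nevertheless, both weaken tethered Clr4 silencing before release, whereas epe1Δ starts properly silenced. The explanation is unknown.

So make your next experiment a recruitment-only pilot in both media. Put the gate at the 99th percentile of cells lacking GFP, and compare entire histograms at the end of the week, including an unsilenced control. If the media give the same baseline, proceed, tracking retention per doubling as well as per day. If they don't, report a change in initial silencing and draw no conclusion about inheritance, since normalizing to the starting percentage won't equalize the chromatin.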